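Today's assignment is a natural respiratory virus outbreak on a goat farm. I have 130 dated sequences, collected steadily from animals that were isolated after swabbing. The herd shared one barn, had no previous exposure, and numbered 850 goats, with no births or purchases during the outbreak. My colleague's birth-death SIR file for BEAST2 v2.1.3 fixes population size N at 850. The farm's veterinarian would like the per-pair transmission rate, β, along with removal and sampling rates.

The usual approach is to fit the model in BEAST2 and read off the posterior, and its weakness appears when N and β are both estimated under this version's default priors. Early growth constrains their product, so they trade off. N can end up around fivefold high and β around tenfold low, although the reason for that direction is unknown. Approximate Bayesian computation with a tree-shape kernel then tends to recover the pair better, while doing worse on removal and sampling.

Here, though, N is fixed at the actual head count. It cannot drift upward at β's expense, and information about βN translates directly into information about β. I'll go ahead with BEAST2.

I will run replicate chains, drop the burn-in, inspect convergence and effective sample sizes, and report medians and 95% credible intervals for all three rates. Experience with this model's accuracy differs among labs, so I'll also put a few simulated 130-sequence alignments through the same file and confirm that it returns the rates I supplied.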